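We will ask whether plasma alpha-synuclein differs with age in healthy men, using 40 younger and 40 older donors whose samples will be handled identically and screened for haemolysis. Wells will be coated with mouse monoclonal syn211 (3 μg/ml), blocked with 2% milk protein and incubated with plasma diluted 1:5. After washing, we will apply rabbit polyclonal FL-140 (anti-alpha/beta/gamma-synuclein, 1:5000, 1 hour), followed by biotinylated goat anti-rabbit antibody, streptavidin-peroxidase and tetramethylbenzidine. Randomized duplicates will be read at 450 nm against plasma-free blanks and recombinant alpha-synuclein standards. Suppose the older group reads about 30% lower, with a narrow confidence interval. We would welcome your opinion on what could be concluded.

I notice that FL-140 recognizes all three synucleins, so I first ask whether beta-synuclein could be counted as alpha. In a sandwich assay, the protein must be captured before it can be detected. Syn211 binds a C-terminal epitope specific to human alpha-synuclein, so beta- and gamma-synuclein are washed away before FL-140 arrives. Beta-synuclein is also far scarcer in plasma. To explain this result it would have to supply at least 30% of the younger men's signal and then vanish with age, which I can dismiss.

Next I consider the donors' own antibodies, which plasma-free blanks cannot account for. Heterophilic antibodies or rheumatoid factor could bridge the assay antibodies, and human IgG bound to the milk block could attract some anti-rabbit reagent. This background would also have to make up at least 30% of the younger signal, and be much lower in the older men. Strong interference tends to produce scattered high readings, which fit poorly with a narrow interval, and rheumatoid factor becomes commoner with age, working against the observed difference. Some background is possible, and a few plasma wells coated with irrelevant mouse IgG would measure it, but I think it an unlikely explanation for the whole gap.

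Red cells are rich in alpha-synuclein, so I would also worry about leakage if the groups were treated differently. With identical handling and haemolysis screening, the remaining trace contamination should mostly add noise.

I would conclude that healthy older men in this population have about 30% less immunoreactive plasma alpha-synuclein than younger men, assuming the readings are concentrations interpolated within the standard curve. This is a cross-sectional association with age. It does not establish the rate of decline within individuals, the mechanism, or any change in the brain or in Parkinson's disease risk.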